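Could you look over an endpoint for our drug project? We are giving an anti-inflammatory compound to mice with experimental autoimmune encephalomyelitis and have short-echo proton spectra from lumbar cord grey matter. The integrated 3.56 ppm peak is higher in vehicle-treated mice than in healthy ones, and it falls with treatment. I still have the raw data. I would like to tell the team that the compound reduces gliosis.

That claim needs astrocyte and microglial staining. Glycine appears to dominate this peak in mouse lumbar grey matter, and integration lumps it together with the glial marker myo-inositol. For now, describe the change as probably glycine, possibly with some myo-inositol.

Refit the raw spectra out to 4.2 ppm using a sequence-matched basis containing both compounds. Credit myo-inositol only if its other resonances, including 4.06 ppm, change too. If its Cramér-Rao bounds mostly exceed about 15%, call its response undetermined. Evidence for glycine's dominance is limited, so check that omitting it worsens your fits.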